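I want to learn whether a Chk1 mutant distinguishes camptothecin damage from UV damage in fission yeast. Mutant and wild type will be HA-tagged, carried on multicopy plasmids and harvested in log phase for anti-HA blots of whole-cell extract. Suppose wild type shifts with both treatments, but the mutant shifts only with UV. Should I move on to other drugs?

Most people would first suspect the camptothecin stock, but a wild-type shift would show that it works. I'd look at the yes-or-no call resting on a test suited to your best responder. Anything below its threshold reads as zero, so differences of degree pass for differences of kind. A bacterial toggle switch, for instance, can seem unable to remember short inducer pulses at the usual dose, yet remember them at a higher one.

That threshold concerns the stimulus, while yours concerns detection. Less of the Chk1 pool shifts under multicopy expression, and a mutation can make the remainder invisible. You might announce a damage-specific defect when the camptothecin response is merely weaker.

An absent shift doesn't establish absent phosphorylation, whatever wild type does. Before changing drugs, immunoprecipitate with anti-HA from about 10 mg of each treated and untreated extract. Split the eluate between phospho-S345 and HA blots, including wild type, S345A and empty vector. Even a faint, reproducible drug-induced band means the mutant responds. Trust a blank only if wild type responds, recovery is comparable and both negative controls are clean.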